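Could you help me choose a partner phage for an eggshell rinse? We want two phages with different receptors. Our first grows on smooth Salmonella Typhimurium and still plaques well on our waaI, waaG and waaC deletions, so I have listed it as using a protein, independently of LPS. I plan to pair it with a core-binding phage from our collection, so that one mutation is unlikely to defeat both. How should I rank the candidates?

All three of your deletions remove O-antigen along with part of the core. That can uncover a protein receptor the phage cannot reach on smooth cells, so these mutants could plaque even if wild-type infection strictly needs a core sugar. Your two phages might share a requirement, which you should settle before ranking partners.

1. Delete waaB to remove the branch galactose while keeping O-antigen. Confirm a normal ladder on a silver-stained gel, and complement the deletion.
2. Add ΔwaaL as a rough control with a complete core.
3. Divide each mutant's titre by its reference titre, using wild type for smooth strains and ΔwaaL for truncations.
4. Measure adsorption even where plaques form. Start at 0.01 phage per cell for 20 minutes, and calculate 1 − (supernatant titre / cell-free control titre).

If ΔwaaB resists and complementation restores infection, your phage needs that galactose, so favour partners that infect ΔwaaB. If it stays sensitive, you have excluded only that sugar, and the label "independent of LPS" remains unproven.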